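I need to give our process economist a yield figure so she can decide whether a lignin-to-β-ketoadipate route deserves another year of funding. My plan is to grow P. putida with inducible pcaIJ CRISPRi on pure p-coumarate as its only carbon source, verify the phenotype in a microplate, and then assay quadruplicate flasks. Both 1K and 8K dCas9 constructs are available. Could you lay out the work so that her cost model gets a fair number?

Base the figure on cultures induced in early exponential phase. The conventional addition at inoculation produces more biomass and less β-ketoadipate, which would make your route look needlessly expensive.

1. Use the 1K construct. With 1% (w/v) arabinose, 8K produces no pcaIJ growth defect.

2. Start everything without IPTG, using 20 mM p-coumarate in the microplate and 40 mM in the flasks. Run uninduced and non-targeting cultures in both formats.

3. Supply 0.25 mM IPTG when growth gets under way. In the plate, look for an OD600 reading around 0.05, some 8–9 hours in. In flasks started at 0.10, look for 0.12, some 14 hours in. Your lag may differ, so let the readings decide.

4. Wait about seven hours after induction before evaluating the plate. Estimate growth rates from brief rolling fits of ln(OD), and compare them with control rates at the same density. Expect a minimum roughly half of what induction at inoculation would give. The wells will eventually match the control's OD, so do not reject the strain on its endpoint.

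5. Keep the flasks going until the p-coumarate has been consumed, then calculate grams of product per gram of substrate. Substrate cost per kilogram of product is the substrate price per kilogram divided by this yield.

Take care over two points in your memo. Avoid presenting the deeper slowdown as evidence of deeper knockdown, because nutrient exhaustion, poor aeration or acidification could also account for it. The gain in yield stands in any case. Also state that the benefit is known for one combination of guide, strain, substrate, promoter and dose. If her model assumes fed-batch operation or crude lignin liquor, it will need a replicated comparison of both timings under those conditions.

For the present decision, send her the mean and spread from the flasks induced after growth began, labeled as batch yield on pure substrate.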